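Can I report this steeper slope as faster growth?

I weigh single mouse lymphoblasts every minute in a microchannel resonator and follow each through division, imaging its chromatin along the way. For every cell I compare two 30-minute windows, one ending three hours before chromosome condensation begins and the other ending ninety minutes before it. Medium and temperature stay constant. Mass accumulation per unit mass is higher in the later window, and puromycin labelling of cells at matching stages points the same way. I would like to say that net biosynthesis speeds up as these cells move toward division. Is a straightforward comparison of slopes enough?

Best answer: Yes, compare the slopes as you planned.

The time to distrust this kind of rise is when a window covers the start of mitosis. Cells then swell by roughly 10–20%, and the solutes that accompany the water can add buoyant mass that looks like biosynthesis. Even a matching rise in translation does not settle that case. You would need to weigh cells with swelling inhibited and confirm that the inhibitor left translation alone.

Your later window, however, closes ninety minutes before condensation. Both measurements lie in interphase, well before mitotic swelling starts, so it cannot contribute to either slope. There is no reason to add an inhibitor arm or subtract anything.

Fit a line to mass against time in each window and divide the slope by that window's mean mass. Take the later-to-earlier ratio for each cell, then report the mean and its confidence interval across cells. Describe the result as faster net biomass accumulation, since weighing does not count material that is secreted, and present the labelling as supporting evidence.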